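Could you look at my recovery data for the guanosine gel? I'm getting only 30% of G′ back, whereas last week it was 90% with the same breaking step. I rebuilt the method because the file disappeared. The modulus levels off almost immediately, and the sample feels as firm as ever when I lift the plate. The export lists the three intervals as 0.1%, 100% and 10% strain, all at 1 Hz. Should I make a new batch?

No, keep the batch. Your third interval is set to 10% strain, and it should be 0.1%, matching the first. At 10% you're very likely outside the gel's linear range, so the measurement holds it partly yielded. That explains the low, immediate plateau and why it still feels firm afterwards.

Change that value and run a fresh loading at 0.1%, 100% and 0.1%, all at 1 Hz. Let the baseline settle first, and allow the same recovery time as last week. I'd expect something close to your 90% again. Today's run can't be corrected into a recovery figure, although its initial G′ is still valid, and agreement with last week's would be further reassurance about the batch.

Since you rebuilt the method, also compare the temperature, gap and interval lengths with last week's data file, which often stores the full procedure and may let you restore it. Save a copy of the corrected method somewhere off the instrument.

If recovery is still low, run an amplitude sweep from 0.01 to 100% on another loading to confirm that 0.1% is in the linear range, and check the rim for drying before making more gel.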